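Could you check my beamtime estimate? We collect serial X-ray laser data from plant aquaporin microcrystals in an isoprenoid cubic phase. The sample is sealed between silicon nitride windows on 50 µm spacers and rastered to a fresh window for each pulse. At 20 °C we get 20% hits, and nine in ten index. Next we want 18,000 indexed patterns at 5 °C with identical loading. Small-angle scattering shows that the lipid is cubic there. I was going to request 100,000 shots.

Your spacers set the thickness of sample that the beam crosses, so your estimate is sound. Cooling can change yields when cubic phase is extruded as a free stream. There, stiffer material comes out wider and builds into lumps under the pulses, raising both hits and multiple-crystal patterns. Your sealed layer has no stream to widen, and each pulse meets a fresh position with the same average number of crystals.

Go ahead with the ordinary calculation. Multiplying 0.20 by 0.90 gives 0.18 indexed patterns per shot, and 18,000 divided by 0.18 is 100,000 shots. Divide that by the usable windows per chip, then add your normal allowance for breakage, alignment and chip changes.

Keep the loading as it is, let each chip reach temperature, and guard against condensation. Check the first chip's counts as you would on any shift. If indexing drops noticeably, follow the usual leads, including detector geometry, hit-finder settings and crystal quality. You do not need a temperature correction for path length.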